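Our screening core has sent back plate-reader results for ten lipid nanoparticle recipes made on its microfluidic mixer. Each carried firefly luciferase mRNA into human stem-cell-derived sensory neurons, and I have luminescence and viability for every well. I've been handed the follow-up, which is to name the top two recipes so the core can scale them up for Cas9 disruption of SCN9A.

What catches my eye is that none of these particles contained a guide or anything as long as Cas9 mRNA. Luciferase, like GFP, reports on one comparatively short transcript. Summing its light across a well tells me nothing about whether two quite different RNAs work in the same neuron.

So cutting to two now might discard our best editor. Cargo effects can overturn a severalfold reporter lead and leave the apparent winner editing half as well. A better reader wouldn't fix that, nor would a saturation fit, which keeps the order intact. Support for this is limited and comes from GFP, but I have no grounds to trust luciferase more, or to assume faint recipes are better. Unless the core already has comparable editing data for these recipes in sensory neurons, here is what I'll request.

1. We use the present results only to identify failed delivery and toxicity. The remaining recipes get made at small scale, preserving the range of lipid compositions.
2. We encapsulate equal masses of Cas9 mRNA and a single chemically modified SCN9A guide. Each recipe goes into at least three wells at 125 ng total RNA per 20,000 neurons in 100 µL, and three more at a reduced dose to separate recipes that hit the ceiling.
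3. We wait roughly two weeks before sequencing. The core's next-day schedule would miss indels that are still to come.
4. We express each mean indel fraction relative to a reference recipe at the same dose and harvest day, and review viability with it.
5. We remix the leaders and test them on another differentiation before scaling up. Recipes that tie within batch variation get judged on tolerability and expense.

If we later alter the payload, I'll reopen the choice. For an added siRNA, that includes nontargeting siRNA and Cas9-plus-guide-only controls, with total RNA held constant.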